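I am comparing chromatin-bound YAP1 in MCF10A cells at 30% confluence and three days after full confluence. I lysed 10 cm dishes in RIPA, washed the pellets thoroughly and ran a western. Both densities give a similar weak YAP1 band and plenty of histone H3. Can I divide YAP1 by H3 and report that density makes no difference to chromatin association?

Reporting no difference could mean missing a real density effect. RIPA can pull YAP1 off chromatin until both samples look alike, and dividing by H3 cannot correct this because histones survive the extraction. Secure the complexes in intact cells with DSP, a crosslinker you later cleave with DTT. Keep reducing agents away until then.

Wash out the medium, whose amines consume DSP. Cover each dish with 6 mL of 1 mM DSP in PBS, made fresh from DMSO stock, for 30 minutes at room temperature. Stop the reaction with 180 µL of 1 M Tris pH 8.0 for 15 minutes, followed by three PBS rinses.

Scrape into 400 µL of 6 M guanidine hydrochloride, 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate and 0.1% SDS, with RNase and protease inhibitors. This clears most background, including actin, while linked YAP1 is retained. Spin for 10 minutes at 15,000 × g and 4°C. Give the pellet five 400 µL PBS rinses, resuspend in PBS, and spin for 2 minutes at 10,000 × g. Sonicate briefly in LDS buffer with DTT and heat for 10 minutes at 70°C.

For better evidence of binding, take a washed, unreduced pellet and sonicate it briefly in 100 µL lysis buffer lacking guanidine. Incubate for 30 minutes at 37°C with 2 mM CaCl₂ and micrococcal nuclease, titrated on a DNA gel. Spin for 30 minutes at 20,000 × g, then reduce and blot both fractions by cell equivalents. Around half the YAP1 should come free, with more from sparse cultures. H3 stays pelleted, so read it there.

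The evidence is mostly qualitative, and labs disagree about washout for unexplained reasons. Check yours with a no-DSP dish, an actin blot and immunofluorescence at both densities. If you only need nuclear versus cytoplasmic YAP1, standard fractionation backed by staining will do.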